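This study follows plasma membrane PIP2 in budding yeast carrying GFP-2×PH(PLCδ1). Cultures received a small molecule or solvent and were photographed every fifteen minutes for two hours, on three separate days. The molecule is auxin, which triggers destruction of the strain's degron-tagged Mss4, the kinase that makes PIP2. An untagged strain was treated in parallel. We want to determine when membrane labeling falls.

A hasty reading of persistent labeling would wrongly dismiss a compound that binds PIP2, because the probe can probably outcompete it. Such compounds call for partly lowering PIP2 first. Auxin, however, removes the enzyme that supplies the lipid, so nothing has to compete with the probe, and ordinary scoring applies.

We will count over 100 cells per sample, calculate the percentage with membrane labeling, and subtract the auxin value from the solvent value at each time. We will report each day's time course, using the untagged strain to check for unrelated auxin effects.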